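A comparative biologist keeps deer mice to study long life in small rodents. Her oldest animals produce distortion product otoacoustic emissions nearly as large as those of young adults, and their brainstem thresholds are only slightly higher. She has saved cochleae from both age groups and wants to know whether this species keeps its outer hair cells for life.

Question 1: Do the recordings show that few cells have died?

Answer: They do not. Aging laboratory mice can give similar recordings while missing roughly half to three quarters of the outer hair cells at places assigned to low and middle frequencies. Survivors may sustain the signal, basal cells may contribute, or the frequency map may be imperfect. The evidence comes from males of one strain, so she needs to examine her own species.

Question 2: What should she measure?

Answer: She should label whole mounts with phalloidin and a hair cell marker, then count inner and outer hair cells separately per 100 micrometers at recorded distances from the apex. Percent survival is 100 × old density / mean young density at the same position, using young animals of the same stock.

Question 3: Would an intact basal turn settle the matter?

Answer: No, because loss can start at the apex while the base stays almost complete. She must sample the whole length. Low counts that hold up in neighboring fields stand, however good the emissions look.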